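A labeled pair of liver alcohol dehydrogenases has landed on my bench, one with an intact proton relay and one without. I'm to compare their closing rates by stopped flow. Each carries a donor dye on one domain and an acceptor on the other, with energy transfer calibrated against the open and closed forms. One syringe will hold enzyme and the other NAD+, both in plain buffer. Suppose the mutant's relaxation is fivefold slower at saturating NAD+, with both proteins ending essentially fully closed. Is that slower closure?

The usual move is to call the saturating rate closure, and it goes wrong when the signal depends on a trapping ligand. A mutation can slow a step belonging to that trap alone. Horse liver H51Q does this with NAD+ and pyrazole, which makes its closure look far more impaired than it does with trifluoroethanol. That is why trapping assays call for two chemically different traps.

My syringes contain no trap, however. No ternary complex forms, so there is no trap deprotonation, adduct formation or rearrangement after trap binding to be slowed. The dyes report the separation of the domains themselves.

I'll therefore run the ordinary NAD+ series on each protein, fit the energy-transfer traces, and extrapolate the observed rates to saturation. That limit is the sum of the closing and opening constants, and because both proteins end up essentially closed, the closing constant dominates. A fivefold lower limit goes into my report as fivefold slower closure in the mutant.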